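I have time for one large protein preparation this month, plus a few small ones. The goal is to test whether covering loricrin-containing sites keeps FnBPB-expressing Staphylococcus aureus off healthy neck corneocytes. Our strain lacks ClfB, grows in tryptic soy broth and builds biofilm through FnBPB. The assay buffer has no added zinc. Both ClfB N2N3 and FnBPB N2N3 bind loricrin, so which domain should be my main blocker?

An exact copy of the adhesin is appealing because it should cover exactly the right sites. But this adhesin also takes part in bacterium-to-bacterium contact, and a decoy that can join up with the original may end up connecting the two surfaces it was supposed to keep apart.

For you, that would mean a chain running from loricrin through recombinant FnBPB to the FnBPB on a bacterium. Successful covering would look like failed inhibition, and you'd underrate the sites you set out to study.

Make the large batch ClfB. At 6 µM it lowers FnBPB-mediated adherence to healthy corneocytes, while the same amount of FnBPB domain can leave adherence essentially intact and generate clumps. Don't count on your buffer to prevent this. Zinc promotes self-association in related proteins, but these clumps form in ordinary phosphate-buffered saline. The evidence extends to just that concentration, and the chain I described is a possible cause, not an established one.

Use the small preparations for the FnBPB domain and for ClfA N2N3 as a nonbinding control. Test all three at 6 µM against buffer on portions of each donor's sample, with at least three donors. Normalise counts to that donor's buffer mean, and put the percentage of bacteria in clumps next to each value.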